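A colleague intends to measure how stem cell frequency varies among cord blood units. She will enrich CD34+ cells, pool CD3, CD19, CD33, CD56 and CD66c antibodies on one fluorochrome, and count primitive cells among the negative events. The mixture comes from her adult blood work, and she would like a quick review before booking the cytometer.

Two of these antibodies need checking first. CD33 and CD66c each stain a large share of CD34+ cells in second-trimester human fetal liver, where excluding them removes much of that population and may remove stem cells. Cord blood need not behave the same way, but a panel's performance on mature adult cells cannot settle the matter.

She should Fc-block one aliquot and stain it with titrated CD33 and CD66c on different fluorochromes, alongside a viability dye and her stem cell antibodies. Fluorescence-minus-one controls on the cord cells should set the thresholds, because the largest peak could itself be positive. Among live CD34+CD38−CD45RA−CD90+CD49f+ singlets, she can then count what each marker would exclude and what the pair would exclude together. Any such cells would be missing from her frequency estimates.

A negligible loss, repeated in another unit and supported by good recovery from a small trial depletion, would justify the original mixture. Until then, I recommend that she record both markers separately and gate out nothing with them.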